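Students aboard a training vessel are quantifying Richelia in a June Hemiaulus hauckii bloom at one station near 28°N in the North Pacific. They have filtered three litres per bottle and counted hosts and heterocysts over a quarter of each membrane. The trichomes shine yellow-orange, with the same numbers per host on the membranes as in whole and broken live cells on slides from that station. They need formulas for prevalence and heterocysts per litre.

The direct filter calculation applies here. It breaks down when H. hauckii carries symbionts that fluoresce only red and vanish against the membrane, in which case symbiont content must come from crushed living cells. These students have orange trichomes, and opening the cells reveals no extra ones. Their filter tallies can be taken at face value.

Suppose the water contains C heterocysts per litre. Filtering V litres deposits C × V heterocysts. A representative fraction f of the filtration area is then expected to hold C × V × f. Equating this with the observed count N gives C = N/(V × f).

With V = 3 and f = 0.25, the students should divide each heterocyst count by 0.75 litres.

Occupied hosts and total hosts are sampled from that same volume, so volume cancels from their ratio. Prevalence is simply the number containing a trichome divided by the number scored.

Variation among fields and chains indicates the precision. No correction is needed at this station, though the agreement between preparations should be rechecked on entering different water.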